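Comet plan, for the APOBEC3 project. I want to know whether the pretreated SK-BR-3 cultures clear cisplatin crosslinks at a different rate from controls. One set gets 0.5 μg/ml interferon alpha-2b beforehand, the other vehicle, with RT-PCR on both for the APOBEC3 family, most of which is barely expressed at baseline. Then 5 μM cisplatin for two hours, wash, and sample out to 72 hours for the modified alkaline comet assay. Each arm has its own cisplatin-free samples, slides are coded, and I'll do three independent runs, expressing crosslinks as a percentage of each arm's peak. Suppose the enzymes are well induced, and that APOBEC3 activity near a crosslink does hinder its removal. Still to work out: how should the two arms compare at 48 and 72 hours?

The modified comet assay detects interstrand crosslinks by how much they restrain DNA migration after a fixed dose of strand breaks. Cisplatin crosslinks build up for several hours after washing and then decline as they are unhooked. Scaling each arm to its own peak largely removes differences in uptake and initial damage, provided sampling captures that peak.

If the comparison misled despite good controls, one place to look would be extra strand breaks. Deamination followed by uracil excision creates alkali-labile sites, which lengthen tails and could mimic crosslink removal. Each arm's cisplatin-free samples cover damage caused by interferon alone, but cannot reveal breaks that require both treatments. To reverse the result, those breaks would have to be substantial beside the thousands deliberately introduced per cell. Lesions near the sparse crosslinks from 5 μM cisplatin are unlikely to reach that level. Apoptotic fragmentation could, but such cells are recognisable and should be tallied separately, with unirradiated cisplatin-treated slides showing any remaining breakage.

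The other blind step is attribution. RT-PCR confirms induction, but interferon induces hundreds of genes and can slow growth, reducing both replication-coupled repair and dilution of crosslinks by new DNA. This could plausibly contribute to a gap, although in the same direction as the proposed APOBEC3 effect. Reversal would require interferon to accelerate unhooking enough to outweigh the induced enzymes, and nothing given suggests that it would.

On the stated assumptions, the interferon-pretreated cultures should retain a higher percentage of their peak crosslinks at both 48 and 72 hours, with the controls falling further towards baseline. The size of the gap cannot be predicted from this information. The design can show that pretreatment slows clearance, while assigning that effect to APOBEC3 would require showing that knockdown of the induced enzymes narrows the gap.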